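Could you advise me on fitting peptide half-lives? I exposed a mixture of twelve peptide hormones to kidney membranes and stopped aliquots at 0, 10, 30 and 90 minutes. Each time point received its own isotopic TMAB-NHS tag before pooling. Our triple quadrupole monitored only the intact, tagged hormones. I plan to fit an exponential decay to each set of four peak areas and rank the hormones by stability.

Check the sequences before fitting. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys to different extents at each time point, distorting decay curves. Your transitions cannot see those products.

Acquire full-scan MS/MS data and search for +125.897 and +251.793 Da on Tyr and His, and +24.995 Da on Cys. Even if none appear, exclude all hormones containing these residues, including their unmodified peaks, and measure them label-free. Restore them only if identical untreated aliquots read equally across all tags with negligible side products. Fit the others as planned.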